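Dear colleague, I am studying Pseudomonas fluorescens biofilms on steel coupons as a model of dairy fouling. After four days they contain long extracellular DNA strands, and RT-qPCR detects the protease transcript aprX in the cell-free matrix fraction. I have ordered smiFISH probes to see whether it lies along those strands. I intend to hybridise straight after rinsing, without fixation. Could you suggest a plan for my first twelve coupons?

Spend them on a DNase I titration. In P. aeruginosa, matrix DNA shields the RNA bound to it, so direct hybridisation can miss a transcript that is present. Light digestion opens access while leaving strands visible. This is not established for your species, so treat the first run as a test.

Assign three unfixed coupons each to 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme. Digest at 37°C for 30 minutes in 100 mM Tris (pH 7.5) and 25 mM MgCl2, supplemented with CaCl2. After a nuclease-free water rinse, give them 15 minutes in fresh 40% formamide/1× SSC at 22°C. Hybridise overnight at 37°C, sealed and dark, then wash and counterstain with 2 µM TOTO-1 for 15 minutes.

Adopt the weakest treatment that reveals clear signal on continuous strands, judging damage against the untreated coupons. Too much enzyme destroys both strands and signal. Next, run scrambled, sense-strand and FLAP-only controls at that dose, plus a knockout if available. Trust the localisation only if these stay dark.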